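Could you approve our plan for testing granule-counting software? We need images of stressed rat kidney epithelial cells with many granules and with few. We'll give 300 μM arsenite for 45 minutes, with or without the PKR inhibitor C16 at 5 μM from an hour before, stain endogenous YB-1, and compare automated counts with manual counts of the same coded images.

Observer bias is the usual objection, and coding the images deals with it. You are also using a single inhibitor to change a response, which can mislead if it acts on more than its stated target. Aminooxyacetate, for instance, can boost the bacterial sulfide release it is supposed to block, probably by hitting enzymes that use sulfide up.

C16 does have such a complication. At your dose it suppresses granules without diminishing eIF2α phosphorylation, while nuclear HuR and TIA-1 move into the cytoplasm, possibly causing the loss. Anyone reading that as PKR dependence would be misled.

However, the error requires a claim about why the granules went, and you make none. You are asking whether software and people agree about the same pictures, and a granule-poor cell serves that purpose however it arose. Run it as written.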